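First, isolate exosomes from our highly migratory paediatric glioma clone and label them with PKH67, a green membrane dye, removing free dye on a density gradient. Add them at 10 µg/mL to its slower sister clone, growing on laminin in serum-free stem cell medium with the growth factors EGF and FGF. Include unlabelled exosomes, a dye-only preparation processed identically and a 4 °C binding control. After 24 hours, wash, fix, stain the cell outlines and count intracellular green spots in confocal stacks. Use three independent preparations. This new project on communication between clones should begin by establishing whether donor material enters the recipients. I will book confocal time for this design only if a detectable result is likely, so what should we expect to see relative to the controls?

Glioma cells endocytose actively, and 10 µg/mL for 24 hours is an ample exposure. A single exosome is dim and smaller than the optical resolution limit, but endosomes collect many of them into bright spots. PKH67 persists in those compartments over this period, and cells spread on laminin are well suited to confocal counting.

Green spots could also come from the dye itself, since PKH67 forms aggregates of roughly exosome size that cells can ingest. However, the gradient separates material by buoyant density, and any aggregates surviving it should also appear in the identically processed dye-only preparation. Serum-free medium offers little lipoprotein to act as an alternative carrier. Lysosomal autofluorescence could look similar, but would be equally present with unlabelled exosomes.

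Vesicles stuck to the cell surface or the laminin might be mistaken for internal ones. At 4 °C, binding continues while endocytosis essentially stops, so that control shows the surface pattern. Prolonged cold can alter cell shape, but the outlines and stacks independently locate spots within the warm cells, particularly those deep in the cytoplasm.

A real signal could be weakened if the medium contains heparin, which sometimes accompanies FGF and competes with the cell surface heparan sulfate that binds exosomes. None is listed, and such competition is generally partial, leaving other entry routes a full day to operate. EGF, if anything, favours uptake by stimulating macropinocytosis.

A detectable result is very likely, so the confocal time is worth booking for the design as it stands. Expect green cytoplasmic spots in many, probably most, recipient cells, often concentrated near the nucleus. Counts should vary between cells but clearly exceed the controls in all three preparations. Unlabelled exosomes should give only faint background, the dye-only preparation few or no spots, and the cold control mainly a weak peripheral signal. That pattern would establish that labelled donor material enters the slower clone.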